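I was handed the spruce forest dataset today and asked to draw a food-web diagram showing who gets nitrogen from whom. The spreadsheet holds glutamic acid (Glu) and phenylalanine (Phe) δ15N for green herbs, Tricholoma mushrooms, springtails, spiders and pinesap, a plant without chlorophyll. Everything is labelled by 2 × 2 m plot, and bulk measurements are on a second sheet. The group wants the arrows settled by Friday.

My first instinct is to match sources by Phe and rank everything with TP = (Glu − Phe + 8.4)/7.6 + 1. That is reasonable for the animals and mushrooms. But pinesap lives on fungi, and such plants don't conserve Phe. It can rise around 10–20‰ above the fungus while Glu stays about level.

I would therefore make two mistakes. I'd reject Tricholoma as the source because its Phe didn't match. Then I'd put pinesap among the producers, because its raised Phe cancels the raised Glu inherited from the fungus. The diagram would lose an arrow without anything looking wrong.

So pinesap needs its own calculation.

First, I'll check the collection records for young, fungus-free shoots and several true autotrophs per plot. Old fruiting stalks may run a few per mil high, so I'll keep them apart.

Second comes the essential part. Within each plot, I'll subtract the autotrophs' mean Glu from pinesap Glu, and separately their mean Phe from pinesap Phe. Both differences should clear the herb-to-herb variation. Something in the mid-teens would suit an ectomycorrhizal partner, though that isn't a pass mark.

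Third, I'll make sure the mushrooms come out near TP 2–3, then take pinesap minus Tricholoma for each amino acid. I'm looking for a bigger gap in Phe than in Glu. The evidence behind that expectation is slim, so I'll inspect every plot before averaging.

Fourth, I'll see whether bulk δ13C, δ15N and nitrogen concentration tell the same story.

If it all holds, I'll draw a fungus-to-pinesap arrow labelled "organic nitrogen, inferred", since we have no tracer data. It gets no width or carbon label, because these values establish neither dependence nor carbon flow. If pinesap matches the herbs, I'll leave the link unresolved, as inorganic nitrogen could have diluted the signal. Either way, its calculated TP won't set its height on the page.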